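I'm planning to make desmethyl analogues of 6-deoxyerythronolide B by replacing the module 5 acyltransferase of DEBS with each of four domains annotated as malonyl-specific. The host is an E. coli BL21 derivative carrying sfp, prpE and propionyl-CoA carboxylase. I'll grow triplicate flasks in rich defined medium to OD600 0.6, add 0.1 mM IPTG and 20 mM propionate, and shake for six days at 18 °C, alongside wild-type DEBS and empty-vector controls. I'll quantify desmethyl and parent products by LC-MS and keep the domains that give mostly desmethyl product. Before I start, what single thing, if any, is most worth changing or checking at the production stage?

Our readout is a competition at module 5, where malonyl-CoA gives the desmethyl product and methylmalonyl-CoA gives the parent. The ratio therefore reflects both the domain's preference and the substrate pools we provide.

Swaps often reduce activity, but mild induction at 18 °C favours folding, and a general loss of activity should lower both products together. The products differ by 14 mass units, and our controls identify parent and background peaks. Modest differences in ionization would matter mainly for borderline calls.

Propionate is harder to dismiss. We need it for the starter unit, but PrpE and the carboxylase also turn it into methylmalonyl-CoA, the competing extender. At 20 mM we are pushing that supply hard, while malonyl-CoA remains a small pool drained by fatty acid synthesis. Accumulating propionyl-CoA can also tie up free CoA and may shrink that pool further. For illustration, a domain with a tenfold preference for malonyl-CoA, facing a thirtyfold excess of methylmalonyl-CoA, would give only 25% desmethyl product if downstream processing were equal. We would discard it, while a stricter domain might simply stall and look inactive. We don't know the actual excess, but neither control would expose it, and triplicates would reproduce it faithfully.

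We cannot omit propionate, because the starter and the other five extensions depend on it. Still, using only 20 mM carries a real risk of rejecting useful domains because of the feed. We should run each construct across a propionate series, say 1, 5 and 20 mM, and choose the domain and feed together from the desmethyl fraction and titre.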